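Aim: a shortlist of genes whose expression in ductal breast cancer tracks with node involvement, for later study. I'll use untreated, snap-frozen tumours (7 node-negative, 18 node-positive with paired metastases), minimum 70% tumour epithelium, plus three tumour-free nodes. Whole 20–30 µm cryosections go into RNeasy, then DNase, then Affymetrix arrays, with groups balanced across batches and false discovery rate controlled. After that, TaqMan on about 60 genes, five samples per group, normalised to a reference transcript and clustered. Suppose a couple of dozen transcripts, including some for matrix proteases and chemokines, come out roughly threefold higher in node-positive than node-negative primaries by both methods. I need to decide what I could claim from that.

Following the RNA from its source, I begin with a whole section containing carcinoma cells and up to 30% other tissue. Fibroblasts and leukocytes can be rich in matrix protease and chemokine transcripts, and extraction pools everything. Could composition alone give threefold? For a purely stromal transcript, a shift from 10% to 30% stroma would roughly do it, and so could more active stroma. That is plausible here, so I cannot assign the signal to carcinoma cells. But a stromal response that tracks with node involvement still belongs on your shortlist. Contamination by lymph node tissue does not explain this result, since both groups being compared are primaries.

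Next the RNA passes through the column, DNase and reverse transcription. Very short RNAs are left behind, but these messenger RNAs are retained, and snap-freezing and balanced batches give me little reason to expect losses that differ by group. At the final number, a reference transcript that was threefold lower in node-positive tumours could create the TaqMan result. It would shift every assayed gene together, though, and would not reproduce the difference on independently normalised arrays, so I dismiss that explanation.

Finally, I ask what the agreement adds. If the five samples per group come from the array set, TaqMan confirms the measurement in those tumours, and clustering on genes selected for their difference will tend to separate the groups by construction. With only seven node-negative tumours, the selected fold changes may shrink in new patients. That limits a predictive claim but is acceptable for choosing candidates.

You can claim a shortlist of transcripts roughly threefold more abundant in bulk tissue from node-positive than node-negative ductal primaries in this cohort, confirmed by a second method. That meets your aim. Their cellular source, predictive value and any causal role in spread remain for the later study, starting with tissue staining and an independent cohort.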